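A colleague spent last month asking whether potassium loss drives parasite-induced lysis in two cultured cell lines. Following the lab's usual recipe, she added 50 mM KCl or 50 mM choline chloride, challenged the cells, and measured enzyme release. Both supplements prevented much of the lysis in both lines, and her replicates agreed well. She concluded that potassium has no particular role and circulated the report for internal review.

The measurements may be sound, but they cannot support that conclusion. Choline chloride can protect in its own right, as can NaCl, for reasons that remain unsettled. Once inhibition approaches its limit, even a severalfold potency advantage for potassium can disappear from view.

She should repeat the assay with all three chlorides, covering roughly 1.5 to 50 mM in doubling steps. A fourth series, potassium sulfate at half the molarity, will test whether potency follows potassium regardless of the anion. Each dose needs its own unchallenged background, any damaging dose should be omitted, and killing without supplement defines 100%.

The report should then compare fitted half-inhibitory concentrations (IC50s), expressed as added cation with confidence intervals. Control-to-KCl ratios convincingly above one, together with agreement between the potassium salts, would support selectivity. Both lines need separate curves because the controls can swap rank.

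For later single-dose work, similarly shaped curves separate most near √(KCl IC50 × strongest control's IC50). Assigning the effect to host cells would still require a host-directed test, such as channel silencing.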